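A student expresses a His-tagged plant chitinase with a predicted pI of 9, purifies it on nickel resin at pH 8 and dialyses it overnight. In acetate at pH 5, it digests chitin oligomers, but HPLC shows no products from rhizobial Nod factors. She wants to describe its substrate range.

Retest at pH 7 with freshly prepared enzyme before excluding Nod factors.

**1. Why is the chitin control insufficient?**
A routine preparation can hydrolyse chitin while its Nod factor activity goes undetected. Assay pH or instability near the pI may be responsible.

**2. What should she change?**
She should change extraction, handling and assay together. She extracts cold at pH 7.5 in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, raising imidazole to 20 mM for washing and 600 mM for elution at the same pH. She immediately adds one volume of glycerol and adjusts to pH 7.0 with 500 mM sodium acetate, pH 4.0. Skipping dialysis, she dilutes the enzyme strongly, to 0.25 µg/mL, in 25 mM potassium phosphate, pH 7.0, with 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. After 12 hours at 37 °C, she compares products against an empty-vector control.

**3. What if nothing appears?**
These conditions rest on one enzyme, so she should also compare pH 5, 6 and 7 and try other Nod factors.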